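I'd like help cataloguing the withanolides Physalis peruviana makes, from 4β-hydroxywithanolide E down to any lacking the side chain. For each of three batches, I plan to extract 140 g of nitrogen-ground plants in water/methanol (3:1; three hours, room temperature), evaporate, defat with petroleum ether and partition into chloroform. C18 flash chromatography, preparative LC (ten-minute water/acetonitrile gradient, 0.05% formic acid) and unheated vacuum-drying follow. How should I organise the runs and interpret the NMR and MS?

Withanolide enones can add methanol and their epoxides can open in acid, but three hours in mostly water, brief exposure to dilute formic acid and unheated drying are mild. They should not remove a side chain, so truncated compounds can reasonably be read as plant products.

Keep the batches separate, and run LC-HRMS on a blank, each crude extract and the fractions. Matching isolates to crude peaks tracks them through purification. Pool by retention time and mass, then collect proton, carbon, COSY, HSQC, HMBC and ROESY spectra.

Use 4β-hydroxywithanolide E as your reference (C28H38O8, sodium adduct at m/z 525.246). Expect enone protons near 6.2 and 6.9 ppm, C-1 near 202, epoxide carbons around 60–65 and the lactone carbonyl near 166. Water losses are common in MS, so assign formulas from adducts.

Catalogue the chloroform-soluble compounds by skeleton, then oxygenation and batch occurrence. Intact members have a C28 core with H-22 and lactone signals, while those lacking the side chain lose these signals and have C19 or C21 cores, with HMBC from the C-18 methyl establishing what remains at C-17.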